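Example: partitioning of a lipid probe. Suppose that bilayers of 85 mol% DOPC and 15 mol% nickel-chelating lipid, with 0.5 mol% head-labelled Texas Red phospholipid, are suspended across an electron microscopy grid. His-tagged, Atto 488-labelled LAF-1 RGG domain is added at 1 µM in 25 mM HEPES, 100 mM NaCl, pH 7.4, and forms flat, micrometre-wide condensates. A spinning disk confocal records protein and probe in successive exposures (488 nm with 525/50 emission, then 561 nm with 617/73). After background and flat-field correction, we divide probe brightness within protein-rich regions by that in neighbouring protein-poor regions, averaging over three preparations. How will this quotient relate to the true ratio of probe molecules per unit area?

I need brightness per probe molecule to be about the same in both regions, so my first thought is whether the densely packed Atto 488 could disturb it. Energy can transfer from Atto 488 to Texas Red, but that happens during the 488 nm exposure, where it mainly dims the protein signal. The probe is measured separately at 561 nm, which barely excites Atto 488, and nanosecond excited states cannot carry over between exposures. To dim the probe, energy would have to flow uphill from Texas Red to Atto 488, for which there is essentially no spectral overlap. Even with far more protein dye than probe, I would expect little leakage into the red image.

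Next I consider local quenching. Nickel can quench dyes within a nanometre or two, as can contact with aromatic residues, but only a difference between regions affects my quotient. At 15 mol%, there is roughly one chelating lipid per 5 nm² everywhere, already several under each protein's footprint, so binding needs only modest recruitment. Tyrosine is also a fairly weak quencher of red rhodamines. My rough estimate is a brightness difference of a few percent to around ten percent, which could matter for a quotient of 0.95 but would hardly explain one of 0.6.

Finally, I think about geometry. Flat condensates add no folded membrane and are too thin to absorb or scatter appreciably. Blur extends roughly 0.3 µm, so it pulls the quotient towards one near boundaries, but micrometre-wide domains have usable interiors.

I therefore expect the quotient, measured away from domain edges, to approximate the true ratio of probe molecules per unit area, with a value clearly below one indicating real depletion. It counts both leaflets together, so if a condensate affects only the leaflet it touches, complete exclusion there would give about 0.5.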